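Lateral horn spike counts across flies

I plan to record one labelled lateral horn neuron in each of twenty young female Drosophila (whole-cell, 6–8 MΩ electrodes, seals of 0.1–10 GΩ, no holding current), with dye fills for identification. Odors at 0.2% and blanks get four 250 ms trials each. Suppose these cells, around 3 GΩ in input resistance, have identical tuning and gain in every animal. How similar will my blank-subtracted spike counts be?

Whole-cell recording assumes that the seal resistance greatly exceeds the cell's own. That holds for a 100 MΩ mammalian neuron with a gigaohm seal, but these cells are 3 GΩ, so I have to treat the seal as a parallel leak reversing near 0 mV.

In a simple one-compartment estimate, a 10 GΩ seal preserves 77% of the input resistance, 1 GΩ preserves 25%, and 0.1 GΩ only 3%. A true resting potential of −60 mV would become roughly −46, −15 and −2 mV. Active conductances and the distance between soma and spike initiation zone will soften this, but the effect remains large, and no holding current opposes it.

Mild depolarization could increase firing, while heavier leak shunts synaptic input and inactivates sodium channels. Blank subtraction removes baseline firing, but it cannot restore threshold or gain.

I therefore expect substantially different counts across flies, plausibly severalfold, with some poorly sealed cells nearly silent despite identical biology. Odor rankings should survive better than magnitudes. I would aim for seals near 10 GΩ or higher, record cell-attached responses before break-in, and check counts against seal resistance and resting potential before attributing differences to the animals. Holding current can restore voltage but cannot remove the shunt.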